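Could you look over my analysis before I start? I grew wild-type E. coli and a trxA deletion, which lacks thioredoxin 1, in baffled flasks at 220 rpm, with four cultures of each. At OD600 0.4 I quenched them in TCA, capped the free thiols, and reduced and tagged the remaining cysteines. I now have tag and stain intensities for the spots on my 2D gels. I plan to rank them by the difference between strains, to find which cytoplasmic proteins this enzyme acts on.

A hasty ranking by tag intensity alone would confuse a more abundant protein with a more oxidized one, so divide by stain first. With that done, your comparison is sound.

Shaken flasks cause trouble when the missing enzyme makes disulfides, as DsbA does in the periplasm. Background oxidation can then do the enzyme's job and conceal its substrates, which calls for filled, sealed tubes beside the flasks. You deleted a cytoplasmic reductase. Oxygen cannot replace that activity, and aerobic oxidation actually supplies the disulfides that your mutant struggles to remove. Keep your flask cultures and proceed.

1. Normalize tag and stain to several abundant spots whose amount and oxidation are unaffected by the deletion.
2. Work out tag per unit stain for each remaining spot.
3. Divide the mutant value by the wild-type value, because substrates should be more oxidized without thioredoxin.
4. Rank the increases that recur across your cultures, identify those proteins, and confirm that they are cytoplasmic.

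Call them candidates for now, since losing thioredoxin can also affect proteins indirectly.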